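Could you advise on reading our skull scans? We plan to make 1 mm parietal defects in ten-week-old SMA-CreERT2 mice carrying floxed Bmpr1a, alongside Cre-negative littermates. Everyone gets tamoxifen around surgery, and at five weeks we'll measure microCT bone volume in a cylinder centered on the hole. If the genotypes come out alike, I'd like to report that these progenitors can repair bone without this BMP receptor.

Keep the skulls for histology before making that claim. Your driver reaches the outer surface and leading edge, but barely labels the dural surface, where around 60% of the new bone forms. A whole-cylinder measurement can miss a loss confined to the targeted sites. Whether it would for Bmpr1a is unknown, so I would plan as follows.

1. Name outer and edge new bone areas as your primary outcomes now.
2. Confirm the labeling in injured Ai9 reporters on your tamoxifen schedule.
3. Dissect without scraping either face of the bone. After scanning, decalcify, cut 10 μm sagittal sections through the middle of the hole, and stain with H&E.
4. Find the boundary with old bone from the cement line, staining and collagen alignment.
5. Record separate areas above the old outer cortex, beyond the cut edge and below the old inner cortex. Follow the bone outside the hole, or you will discard surface growth.

Then compare genotypes at each site, and base your statement about the receptor on the sites where the reporter shows recombination.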